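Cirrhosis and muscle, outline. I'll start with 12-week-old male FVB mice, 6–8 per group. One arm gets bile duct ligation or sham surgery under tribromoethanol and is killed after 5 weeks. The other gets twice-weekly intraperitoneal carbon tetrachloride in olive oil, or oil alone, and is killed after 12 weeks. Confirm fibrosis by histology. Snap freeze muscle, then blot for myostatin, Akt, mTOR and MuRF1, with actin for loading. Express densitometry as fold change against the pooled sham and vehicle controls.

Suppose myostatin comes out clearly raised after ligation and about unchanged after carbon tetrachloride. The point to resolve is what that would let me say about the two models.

Let's draw the four groups and look at the denominator. The shams are 17 weeks old and have had surgery, while the oil controls are 24 weeks old and have had repeated injections. If their myostatin differs, the pooled mean is wrong for both arms.

How different would they need to be? With equal groups and the pool set to 1, the two control means must add up to 2. Suppose ligation reads 2 and carbon tetrachloride reads 1. To explain away the ligation effect, sham would have to be near 2 and oil near zero. Even for a ligation value of 1.5, we would need a threefold gap. Both groups are adults, the shams have had five weeks to recover, and oil is a mild treatment, so that is implausible. A smaller gap, say 1.15 against 0.85, could hide a rise of roughly 20% after carbon tetrachloride, but would leave the contrast standing. We can see any such gap in the control lanes we already have.

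We might also wonder about actin, since wasting muscle loses myofibrillar protein. But with equal protein loaded, actin's share would have to halve to manufacture a doubling. That is unlikely, and it would lift our other ratios too.

So we can say that, at these endpoints, bile duct ligation raises muscle myostatin protein, whereas this carbon tetrachloride regimen produces little or no rise. With fibrosis confirmed in both, the models differ in their muscle response, and fibrosis alone does not guarantee raised myostatin. We should show sham and oil separately alongside the pooled figure and compare the two treatment effects directly. We can't yet attribute the difference specifically to cholestasis, since severity, duration and food intake may also differ, or say that myostatin causes wasting, but the descriptive comparison holds.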